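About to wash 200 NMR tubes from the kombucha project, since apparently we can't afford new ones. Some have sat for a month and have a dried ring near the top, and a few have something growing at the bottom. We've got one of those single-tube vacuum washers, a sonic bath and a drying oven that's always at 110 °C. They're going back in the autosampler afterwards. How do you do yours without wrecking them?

Soak them in batches, rinse them on the vacuum washer and keep them out of that oven, since 110 °C can warp tubes, especially standing up.

- Discard any that are chipped, cracked or scratched, as a breakage in the probe costs far more than new tubes.
- Give the furry ones 20 minutes in fresh 10% bleach, then rinse thoroughly. Empty and rinse them first, collecting the waste appropriately, because bleach mustn't meet acid or azide.
- Fill and submerge all the tubes overnight in warm 1 to 2% laboratory detergent, making sure the rings are covered. Acetone won't shift dried sugar.
- Loosen stubborn rings with a wet swab, avoiding wire brushes. Save sonication for a minute or two on the holdouts, kept apart in a plastic beaker, since it can crack thin glass.
- Use the washer for three water rinses, one with deionised water and one with acetone, then pull air through briefly.
- Leave them inverted over lint-free tissue for a day or two, or blow them dry with nitrogen if you're rushed.

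Replace the caps if you can, or wash them separately without acetone and air-dry them. Before doing all 200, take five of the worst through the process and run D2O blanks. Acetate or sugar means more washing, while a singlet near 2.2 ppm is acetone and means more drying.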